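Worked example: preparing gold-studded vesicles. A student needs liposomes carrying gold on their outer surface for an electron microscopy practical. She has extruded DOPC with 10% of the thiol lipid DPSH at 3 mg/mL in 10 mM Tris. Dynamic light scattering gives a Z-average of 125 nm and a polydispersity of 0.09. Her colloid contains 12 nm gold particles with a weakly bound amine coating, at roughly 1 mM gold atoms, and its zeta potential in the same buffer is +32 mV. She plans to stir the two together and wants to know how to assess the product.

A gold–sulfur bond can form only when a particle touches the membrane, so begin by considering the charge on each partner. The phosphate of DPSH makes these vesicles negative. When the gold is also negative, as citrate-capped gold is, repulsion in low salt keeps the two apart, and the vesicles must first be made positive. This student's gold measures +32 mV in the working buffer, so it is attracted to her vesicles. Direct mixing is appropriate, and she can proceed as planned.

1. Set aside samples of bare vesicles and gold alone. Record their size distributions and absorption spectra at the dilutions they will have in the mixture.
2. Place 220 µL of colloid in a clean vial, start stirring, and add 100 µL of liposomes.
3. Continue stirring for two hours at room temperature.
4. Repeat the light scattering measurement. Attachment should raise the Z-average by something like two particle diameters, with no separate gold or aggregate peak and a polydispersity near 0.2 or below. Require these signs together, because the fitted vesicle peak can move upward even when gold remains free.
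5. Record the spectrum and subtract that of the liposomes. A small red shift of the plasmon peak is consistent with attachment, whereas a blue suspension or sediment indicates aggregation.
6. Repeat at several mixing ratios, since the volumes above are only a starting point for this coating. Keep the highest gold loading that stays dispersed.
7. Treat thiol-free vesicles of similar negative charge in the same way. Opposite charges can hold gold on a membrane without any covalent bond, so this control is needed before crediting the thiols.

A preparation that passes the size checks is ready for the microscope. The increase in diameter does not establish complete coverage, and the images will help her judge how the particles are distributed.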